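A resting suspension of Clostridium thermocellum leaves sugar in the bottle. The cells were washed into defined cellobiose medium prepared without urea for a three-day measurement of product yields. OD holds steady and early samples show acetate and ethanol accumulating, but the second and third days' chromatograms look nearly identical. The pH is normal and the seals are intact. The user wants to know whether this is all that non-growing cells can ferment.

The likely cause is the missing nitrogen, which impairs fermentation as well as growth and can strand about half the cellobiose. Ammonium may be needed to activate enzymes that produce pyruvate, although this is unproven.

To fix it, restore urea and let sulfur run out instead.

1. Prepare well-deoxygenated medium with no sodium sulfate or sulfide, chlorides in place of other bulk sulfates, and one tenth the usual cysteine, 0.01 g/L.
2. Add fresh, anaerobically washed cells to OD600 0.6 to 0.7. Include complete-medium and cellobiose-free controls.
3. Use only data collected once OD levels off, near 1.3 to 1.5. If it keeps climbing, look for stray sulfur.
4. Measure glucose and lactate too. Obtain yields by dividing product by fermented cellobiose, meaning moles consumed less half the moles of glucose released.
5. Give separate rates for successive intervals, attributed to sulfur-limited cells. Some slowing is normal, especially at 55 °C.

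Evidence for these amounts is narrow. The fix has worked if sugar still falls and products still rise on the second day without further growth.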